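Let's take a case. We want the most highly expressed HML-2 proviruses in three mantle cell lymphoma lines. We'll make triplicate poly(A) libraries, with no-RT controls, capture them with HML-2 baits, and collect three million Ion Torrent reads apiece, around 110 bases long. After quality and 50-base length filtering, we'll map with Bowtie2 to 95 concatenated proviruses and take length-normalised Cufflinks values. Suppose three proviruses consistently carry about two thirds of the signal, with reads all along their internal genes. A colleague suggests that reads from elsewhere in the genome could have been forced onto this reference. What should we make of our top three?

Bowtie2 reports a read only if its alignment passes a minimum score, so a small reference does not oblige it to place everything. With default end-to-end settings, a good-quality read of 110 bases needs roughly 90% identity or better. Unrelated transcripts that survive capture will remain unmapped, as will most reads from more distant retroviral families. Even at our 50-base cutoff, chance matches are negligible.

Our colleague's concern therefore applies to close relatives missing from the reference. The main ones are the many hundreds of solo HML-2 LTRs, and SVA elements, which carry a piece of the LTR and a short stretch of env. Both occur within cellular transcripts, and their reads could be captured and assigned to a provirus. If they had created our leading signals, we would see piles of reads over the LTRs and the end of env, with little in between.

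Instead, we see reads all along the internal genes, which neither source can supply. Such coverage requires a long HML-2 template, and our 95 proviruses already include nearly all the likely sources of one. The no-RT controls provide the check on genomic DNA. Stray LTR reads might noticeably inflate a weakly expressed locus, but they are a poor explanation for three broadly covered proviruses that hold about two thirds of the signal across replicates.

We can reasonably take these three as the most highly expressed HML-2 proviruses in our lines and carry them forward. The two thirds is their approximate share of the captured HML-2 signal, and the restricted reference gives us no good reason to set that ranking aside.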